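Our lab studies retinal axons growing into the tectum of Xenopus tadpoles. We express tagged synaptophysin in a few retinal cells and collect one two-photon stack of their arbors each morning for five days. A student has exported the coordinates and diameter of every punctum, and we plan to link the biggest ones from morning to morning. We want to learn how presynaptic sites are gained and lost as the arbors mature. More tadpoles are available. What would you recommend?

Before linking anything, find out whether those puncta stay put. In developing mouse cortex, even large ones travel, divide and fuse within minutes. Each relocation can then look like a loss and a gain, so choosing the biggest offers no guarantee. That evidence is narrow, and tadpoles need their own check.

1. At early and late stages, record stacks 30 seconds apart for up to half an hour, correct for drift, and track puncta in 3D.
2. Try 0.1 µm/s as a movement threshold, raising it if stationary spots jitter that fast.
3. Report the fraction moving per five-minute window separately for small and large puncta. Express splitting and merging each as 100 × events/(puncta × minutes).
4. Unless movement beyond your linking radius proves negligible, use the morning stacks only for counts. With detection fixed and brightness stable, divide the count by the volume of the same anatomical region to get D. Report 100 × (D₂ − D₁)/D₁ for each tadpole as net density change.

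Movement inside that region cannot alter its count. Linked coordinates, however, could suggest that synapses stabilize with age merely because older puncta travel less.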